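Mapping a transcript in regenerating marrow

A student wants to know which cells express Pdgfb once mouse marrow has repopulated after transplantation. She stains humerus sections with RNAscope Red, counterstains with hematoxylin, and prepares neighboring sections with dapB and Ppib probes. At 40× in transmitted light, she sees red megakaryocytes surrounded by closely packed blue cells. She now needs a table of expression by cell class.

The red reaction product can be seen in two ways: it absorbs light, and it fluoresces. In brightfield, sparse deposits are easily obscured by the dark nuclei of small marrow cells, so expression can seem confined to large, strong expressers. The essential precaution is to examine the same slide in fluorescence before judging any cell negative.

1. Capture brightfield images to document morphology.

2. Without moving the stage, capture each field through a TRITC/Cy3 filter. A widefield instrument with a mercury lamp is adequate, and restaining is unnecessary. Expose for faint dots, adding a shorter exposure if megakaryocytes saturate.

3. Record the dapB section with the same settings. Treat diffuse signal, or signal shared with the green channel, as suspect, because bone and red cells autofluoresce.

4. Align each image pair. Trace cells on the brightfield layer and count their dots on the fluorescent layer, leaving those on shared borders unassigned.

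5. Use dapB to fix limits for dot intensity, dot size and dots per cell, for instance so that under 1% of control cells qualify. Enter "not detected" only for cells below threshold in fluorescence, and only if Ppib shows that RNA survived processing.

6. Score the same cells in brightfield alone. For each class, calculate missed fraction = cells positive only in fluorescence / all cells positive in fluorescence. Shift the limits slightly to check that the conclusions hold.

7. Present both views with their controls, and tabulate percent positive separately from signal strength. The brightest class may be one source among several, and enzymatic amplification makes brightness only an approximate measure of abundance.

Step 6 matters because masking rests on qualitative evidence for a single transcript, and the overlay and threshold rules are unvalidated precautions. Assigning most small cells to lineages requires markers. Nonfluorescent chromogens such as DAB cannot be read this way.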